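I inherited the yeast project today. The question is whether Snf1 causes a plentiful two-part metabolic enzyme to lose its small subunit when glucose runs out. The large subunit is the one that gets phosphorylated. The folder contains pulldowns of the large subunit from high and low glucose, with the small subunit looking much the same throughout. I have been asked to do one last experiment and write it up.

What would another repeat buy me? That bait collects the entire enzyme population, and I doubt Snf1 touches much of it at once. Suppose it holds 2% and a third of those lose the small subunit. Multiplying gives a loss below 1%, so I would get matching bands again despite substantial remodeling.

I should spend the experiment on Snf1 itself. I will capture it through a tag, so phosphorylation should not affect recovery, and measure small subunit over large subunit in what comes along. I also need large subunit over Snf1. If only the former drops in low glucose, composition has shifted. If both subunits thin out equally, Snf1 is merely carrying less enzyme.

The bands will be weak, so I need big cultures, an untagged control, input lanes and a quick buffer test to see whether binding lasts.

I know of no validation in yeast. The write-up should propose inhibiting Snf1 as a check, and acknowledge that it might simply select large subunits that are already alone.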